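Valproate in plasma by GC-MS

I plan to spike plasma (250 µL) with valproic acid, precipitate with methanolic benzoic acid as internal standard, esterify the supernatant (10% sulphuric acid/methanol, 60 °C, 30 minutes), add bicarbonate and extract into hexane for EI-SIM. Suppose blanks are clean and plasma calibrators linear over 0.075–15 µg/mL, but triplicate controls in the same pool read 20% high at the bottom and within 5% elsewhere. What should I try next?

Plasma could affect esterification or extraction differently for valproate and benzoate, but to bias these controls it would have to act differently on them than on the calibrators. Both are made in the same pool and go through the same steps, so any such effect is built into the curve. The agreement within 5% elsewhere fits that, and a matrix study would not explain this result.

The error is small in absolute terms. At 0.075 µg/mL, 20% is only 0.015 µg/mL, or a thousandth of the top standard. Over a 200-fold range, an unweighted regression is dominated by the highest calibrators and can easily misplace the intercept by that much while looking perfectly linear. Clean blanks make interference or carryover less likely. If the low calibrators also read back high, the fit is the likely cause. If they read correctly and only the controls are high, the low control spike is the better suspect.

The usual accuracy limit is ±20% at the lower limit of quantification and ±15% above it, so this is borderline at 0.075 µg/mL and a failure for a separate, higher low control.

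Next, refit the existing data with 1/x and 1/x² weighting, compare the back-calculated errors, and confirm the better fit in a fresh run. If the bias survives, or you already used weighting, remake the low controls and calibrators from fresh dilutions.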